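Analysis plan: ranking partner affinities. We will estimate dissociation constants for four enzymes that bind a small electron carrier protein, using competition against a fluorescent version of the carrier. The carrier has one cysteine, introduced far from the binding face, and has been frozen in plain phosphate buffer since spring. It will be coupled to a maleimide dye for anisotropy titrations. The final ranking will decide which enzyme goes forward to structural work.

The natural first move is adding TCEP, labeling overnight and trusting a competition curve. However, engineered cysteines can form disulfide dimers that resist TCEP. Dye then slowly attaches to lysines, possibly altering affinity while still giving convincing curves.

We will therefore reduce with 10 mM DTT for 30 minutes and require essentially all monomer on a nonreducing gel. After thorough desalting, we will immediately label with fivefold dye for two hours. Affinities will be fitted only once tryptic peptide mapping by tandem mass spectrometry places the dye solely on the cysteine.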